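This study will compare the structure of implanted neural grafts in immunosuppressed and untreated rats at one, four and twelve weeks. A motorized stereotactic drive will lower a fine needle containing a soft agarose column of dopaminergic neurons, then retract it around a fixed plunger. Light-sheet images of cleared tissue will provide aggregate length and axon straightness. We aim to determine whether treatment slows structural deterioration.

The needle tip would be open throughout descent, however smoothly the motor runs. Open-needle placement in rat brain occasionally produces compacted aggregates and undulating axons from the outset. Although documented only by limited qualitative histology, this affects both of our outcomes, and imaging the graft uncut does not remove it.

All implants will therefore use a close-fitting tubing sheath, heat-sealed at its tip, with the seal trimmed to 0.5 mm and slit lengthwise three times. At the target, the surgeon will immobilize the needle and draw the sheath up to rupture it. Needle and sheath will then retract while the plunger stays fixed. This preserves distinct cell body and axon regions, as seen in limited histology lacking a concurrent open-needle group.

Blinded readers will measure aggregate length along the column and calculate straightness as end-to-end distance divided by axon path length. Distortion at a single time point will not by itself be classified as deterioration. We will model each outcome against treatment, time and their interaction, using the interaction as the primary test.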